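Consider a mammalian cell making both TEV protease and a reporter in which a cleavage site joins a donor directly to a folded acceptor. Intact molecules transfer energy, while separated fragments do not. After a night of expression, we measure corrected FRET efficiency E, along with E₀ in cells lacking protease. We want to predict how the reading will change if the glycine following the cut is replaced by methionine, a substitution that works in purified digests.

Only intact molecules contribute FRET, so R = E/E₀ approximates the uncut fraction. First-order cleavage gives R = exp(−kt). Multiplying the rate k by f therefore leaves exp(−fkt) = R^f.

Excess enzyme makes kt large, hiding the penalty. Beside a folded domain in cells, however, R can exceed one half. With f around 0.1, a tentative value for methionine, over nine tenths then survives.

Therefore, raise k by keeping glycine and adding a charged spacer of approximately ten residues after it. Check that modest protease brings R near zero without depleting the acceptor.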